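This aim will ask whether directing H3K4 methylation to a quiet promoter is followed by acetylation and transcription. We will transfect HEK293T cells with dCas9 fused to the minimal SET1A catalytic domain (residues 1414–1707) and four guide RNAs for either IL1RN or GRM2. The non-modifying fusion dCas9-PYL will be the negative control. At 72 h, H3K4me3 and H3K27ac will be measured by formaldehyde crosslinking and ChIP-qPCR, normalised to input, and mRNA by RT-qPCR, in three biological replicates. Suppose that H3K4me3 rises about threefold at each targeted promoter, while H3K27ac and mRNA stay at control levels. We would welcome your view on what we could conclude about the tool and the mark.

Interpreting this result depends first on whether the extra H3K4me3 comes from the fusion. SET1A needs WDR5, RbBP5, ASH2L and DPY30 for efficient methylation, but HEK293T cells supply these, and this fragment retains the regions that bind them. dCas9-PYL with the same guides controls for transfection and promoter occupancy, so a threefold rise is reasonably attributed to the SET1A portion. Recruitment of an endogenous methyltransferase remains possible, and a catalytically dead fusion would test it, but the promoter has gained the mark by either route.

The more important limit is the amount deposited. Three times the background at a quiet promoter may still be far below the signal at an active one, where enrichment is often tens of times background. The average could also represent strong methylation on a minority of alleles. Measuring an active promoter in the same chromatin would put the gain in context. This limits how widely the negative result applies without invalidating it.

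A downstream response could also be missed if the assays were insensitive. That is less likely, since HEK293T cells transfect efficiently, 72 hours is ample for direct activation, and RT-qPCR readily detects induction from a low baseline, even in a subset of cells. A dCas9-p300 control with the same guides would confirm that both promoters and both readouts can respond.

The supported conclusion is that the fusion works as a tool for raising H3K4me3 at the targeted promoters, and that this increase is not sufficient to induce H3K27ac or mRNA accumulation at IL1RN or GRM2 in these cells at 72 hours. Acetylation and transcription therefore do not automatically follow the mark. The result would not show that H3K4me3 is dispensable for transcription, or that denser deposition or another promoter would give the same outcome.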